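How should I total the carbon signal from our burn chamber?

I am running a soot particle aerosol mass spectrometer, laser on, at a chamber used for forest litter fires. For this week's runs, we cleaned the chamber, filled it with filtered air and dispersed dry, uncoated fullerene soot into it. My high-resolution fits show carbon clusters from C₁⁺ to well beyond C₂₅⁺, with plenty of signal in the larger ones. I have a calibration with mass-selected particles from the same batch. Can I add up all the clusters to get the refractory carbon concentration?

Yes, sum the whole cluster series, and use that same range of ions in your calibration. With the signals in nitrate-equivalent mass, refractory carbon = ΣCₙ/(RIE × CE), where RIE is the relative ionization efficiency and CE is the collection efficiency.

Large clusters would need a second look if the chamber held smoke from smoldering litter or duff, at a modified combustion efficiency near 0.8. Those particles are mostly organic matter, which the laser probably chars into new refractory carbon. C₅⁺ and larger ions can then inflate black carbon roughly tenfold, so for that smoke you would count only C₁⁺–C₄⁺.

Your particles, however, are dry, uncoated fullerene soot. They carry no smoke organics for the laser to char, and their large clusters come from carbon that was in the powder all along. Cutting the series short would discard real signal.

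Carry on with your usual processing. Subtract the filtered-air background, check that the particle beam overlaps the laser as it did during calibration, and report the full sum along with the ion range.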